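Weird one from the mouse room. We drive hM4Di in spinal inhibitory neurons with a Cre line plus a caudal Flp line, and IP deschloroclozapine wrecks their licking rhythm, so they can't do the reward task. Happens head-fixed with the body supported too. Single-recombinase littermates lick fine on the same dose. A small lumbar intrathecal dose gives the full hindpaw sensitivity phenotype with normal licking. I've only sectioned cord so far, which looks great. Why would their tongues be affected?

My bet is that your intersection also expresses hM4Di in the brainstem. Caudal Flp lines can reach the medulla, and even transient developmental expression permanently removes a stop cassette. Inhibitory neurons there help pattern licking, and systemic deschloroclozapine would reach them while a small lumbar dose largely wouldn't. Your littermates argue against drug off-target effects, and the supported animals against a postural problem.

Section the brainstem of a double-recombinase animal, using any heads you've saved, and stain for the receptor's tag with cord as a positive control. Look in the intermediate and parvocellular reticular formation, around the hypoglossal nucleus, and in the spinal trigeminal nucleus. Labelled cell bodies would support this explanation. Fibres alone would favour the runner-up, ascending spinal neurons, probably cervical, that influence licking circuits. Membrane labelling can obscure somata, so use in situ hybridisation if it's ambiguous. A small medullary infusion can test the site of action, although it will also silence terminals.

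For now, run the reward task with your working intrathecal dose, giving littermates the same injection and checking that licking stays normal throughout the session. If repeated punctures are impractical, inject a Cre-dependent hM4Di AAV into the lumbar cord of Cre-only mice and allow about three weeks before IP dosing. Treat existing IP results as potentially including brainstem effects.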